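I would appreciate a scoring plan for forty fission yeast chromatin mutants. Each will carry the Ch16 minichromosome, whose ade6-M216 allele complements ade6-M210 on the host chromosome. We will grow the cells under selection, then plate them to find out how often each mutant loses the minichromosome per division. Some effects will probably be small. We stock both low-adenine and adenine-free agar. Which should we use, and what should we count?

Ranking these mutants by growth without adenine would give you no loss rate. A colony can grow well there while regularly shedding cells that lack the minichromosome, and you would never see the individual losses.

Growth is preferable for shortlisting partial silencing defects in a library with a centromeric ade6+ reporter, where intermediate colour is a poorer guide to known genes. In your strains, red marks descendants of a cell that lost the complementing allele. You are counting marker loss, so the usual colour assay is appropriate.

Spread single cells on low-adenine agar, with a wild-type minichromosome strain alongside, and let the colour develop. Exclude entirely red colonies, since their founders had already lost the marker. Count colonies that are at least half red but retain a white portion, as these indicate loss at the first division. Divide that count by all colonies whose founders carried the minichromosome.

Use independent cultures and report the counts with the rates, because rare events give imprecise estimates. Compare the mutants with wild type by this half-sector frequency.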